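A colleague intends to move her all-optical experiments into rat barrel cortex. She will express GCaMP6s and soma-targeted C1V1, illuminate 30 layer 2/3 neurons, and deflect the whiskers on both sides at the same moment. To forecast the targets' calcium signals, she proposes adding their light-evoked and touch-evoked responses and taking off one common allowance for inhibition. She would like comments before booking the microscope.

My one substantial comment concerns the common allowance. In layer 2/3 barrel cortex of task-performing mice, with bilateral deflection at threshold, targets that favour the contralateral whiskers reach the full sum on average. Untuned and ipsilateral-preferring targets miss it by around 0.1 ΔF/F. A single allowance therefore underpredicts the first group and overpredicts the others. Whether rats share this pattern is unsettled, so it should serve as her starting model, with a pilot to check it.

She should keep the light-activated targets and classify them with a rank-sum test of contralateral against ipsilateral trials (p < 0.05). For a few sessions, she should shuffle light-only, bilateral-only, combined and blank trials at about 15% each, filling the remainder with unilateral deflections. At her intended power and a lower one, she can then compute each class's deficit as light-only plus bilateral-only minus combined.

If the rats follow the mouse pattern, she should leave well-driven contralateral targets undiscounted and subtract her measured deficits from the rest. I recommend booking the pilot first.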